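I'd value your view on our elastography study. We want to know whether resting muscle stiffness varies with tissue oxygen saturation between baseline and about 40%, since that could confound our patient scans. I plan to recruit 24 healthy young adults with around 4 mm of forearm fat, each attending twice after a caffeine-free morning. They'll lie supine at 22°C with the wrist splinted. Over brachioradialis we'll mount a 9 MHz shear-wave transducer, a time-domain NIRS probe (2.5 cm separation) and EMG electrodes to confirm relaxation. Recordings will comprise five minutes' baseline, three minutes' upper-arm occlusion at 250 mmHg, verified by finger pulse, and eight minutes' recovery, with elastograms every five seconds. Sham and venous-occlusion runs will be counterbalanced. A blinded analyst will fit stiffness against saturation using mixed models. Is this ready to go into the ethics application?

Let's sketch what happens under the probes when the cuff inflates. Saturation falls, but blood volume and vascular pressure also change, and either could affect stiffness. The venous run helps us separate congestion from deoxygenation, while the sham covers time and drift. Splinting and EMG address stretch and involuntary contraction. Fat could dilute the muscle signal, but 4 mm is manageable with time-domain NIRS at this separation, and elastograms every five seconds are ample for the descent.

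Now we should check how far that descent goes. Resting muscle uses oxygen slowly, and we have taken care to keep it completely relaxed. As a rough estimate, we start at 65 to 70% and lose four to eight percentage points a minute. Three minutes then leaves us at around 45 to 55% in most people, with only the fastest approaching 40%. Some continuous-wave instruments show steeper falls, but we cannot assume their numbers transfer to this probe. An absent finger pulse confirms that inflow has stopped without telling us how much oxygen remains, and more cuff pressure would not speed consumption.

That matters because the question extends to about 40%. Stiffness might stay flat during mild desaturation and change lower down, so we could wrongly reassure ourselves about the patient scans. A mixed model cannot supply the missing range, and its lower end would rest on a few unusually fast desaturators. Venous occlusion is unlikely to fill the gap, because arterial blood continues to enter.

I would make one change before submitting: end arterial occlusion when saturation reaches about 40%, with a ceiling of eight minutes and earlier release on request. That duration is generally tolerated by healthy young adults, and we would apply the same eight-minute recovery from the moment of release. I am fairly confident that three minutes risks leaving most participants short of the target, although the exact rate will vary. The rest can go into the application as written.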